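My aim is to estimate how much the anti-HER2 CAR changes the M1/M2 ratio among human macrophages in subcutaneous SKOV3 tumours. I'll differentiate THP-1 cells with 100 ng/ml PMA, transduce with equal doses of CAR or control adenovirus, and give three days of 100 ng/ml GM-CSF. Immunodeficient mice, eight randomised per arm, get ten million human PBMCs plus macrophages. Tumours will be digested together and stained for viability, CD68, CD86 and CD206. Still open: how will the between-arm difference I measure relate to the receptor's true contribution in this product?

Follow one THP-1 cell through your protocol. PMA makes it adhere and differentiate, adenovirus triggers its innate sensors, and GM-CSF conditions it further. It is then lifted, held and injected, already leaning towards M1. Its control counterpart has the same history, so their experiences mainly diverge when the CAR meets HER2. Could that priming leave little room for a response? It might make the increment smaller than in a resting macrophage, but priming is part of your product, so that smaller increment would be the true answer.

In the tumour, the cell may live beside macrophages derived from your PBMCs, which also enter a human CD68 gate. That would dilute an effect confined to the injected cells. However, you asked about human macrophages overall, so these neighbours, and any effect of the CAR on them, belong in the measurement.

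Finally, the cell spends perhaps an hour in warm enzymes among loosened HER2-positive cells. Stress transcripts can rise within minutes, but substantial changes in surface CD86 and CD206 generally take many hours. To mislead you, digestion would have to shift these markers or lose one subset differently between arms, which is unlikely to be substantial with parallel processing and cold staining.

The between-arm difference should therefore be a fair estimate of the receptor's contribution in this product, with no reason to expect systematic inflation or shrinkage. Report it as the fold change in the CD86/CD206-defined ratio among live human CD68-positive cells, for CAR versus control vector at that harvest time.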